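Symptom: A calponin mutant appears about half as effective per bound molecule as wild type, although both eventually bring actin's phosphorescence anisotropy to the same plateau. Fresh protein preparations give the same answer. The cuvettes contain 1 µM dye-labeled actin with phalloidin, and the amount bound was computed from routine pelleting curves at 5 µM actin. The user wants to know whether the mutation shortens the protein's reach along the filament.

Possible cause: Less mutant may be bound than you computed. Pelleting yields apparent Kd and Bmax values, which can carry over to dilute actin for one variant and fail for another. Assuming twice the true occupancy roughly halves the fitted reach. The plateau you observed directly is unaffected.

What will not help: New preparations inherit the same calculation. Keep correcting for ligand depletion, but omitting that correction makes predicted binding too low, so it cannot explain a prediction that is too high.

Remedy:

1. Repeat the pelleting for both mutant and wild type at 1 µM actin. This is the decisive step. Copy the cuvette's dye, phalloidin, buffer and temperature, and scale 40 µl reactions to 200 µl so the pellets stay quantifiable.
2. Include the entire range of calponin additions. Use only these results for v, the calponin bound per protomer, and draw the old predictions on the same axes.
3. Obtain the angle of motion from starting anisotropy r0 and final anisotropy r∞: θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].
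4. Refit θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 for actin alone. Read n as a rough reach in protomers, and call it cooperative only when a straight line is clearly worse.
5. List θ0 − θsat and n individually, since the initial effect per molecule multiplies them together.
6. Look for bundling using turbidity plus FRET between separately labeled filaments. Include 20 mM MgCl2 as a positive control, and remember that FRET may overlook loose bundles.

Interpretation: If the gap closes, it came from the occupancy estimate. If it persists without bundling, a shorter reach is supported. Do not simply halve the mutant's computed binding. Little evidence exists on how often this discrepancy occurs, its mechanism is unknown, and weak binding does not establish it.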